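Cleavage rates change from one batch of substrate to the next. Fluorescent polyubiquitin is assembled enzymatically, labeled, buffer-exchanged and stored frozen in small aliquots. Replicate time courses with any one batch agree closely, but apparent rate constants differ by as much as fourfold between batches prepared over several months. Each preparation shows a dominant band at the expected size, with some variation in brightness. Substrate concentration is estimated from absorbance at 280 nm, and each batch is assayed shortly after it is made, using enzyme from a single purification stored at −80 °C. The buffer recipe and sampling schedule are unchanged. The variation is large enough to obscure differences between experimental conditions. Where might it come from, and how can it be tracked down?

Variable carryover from labeling is my first suspect. A single buffer exchange can leave differing amounts of reagent, and thiol-reactive compounds such as maleimides inhibit cysteine deubiquitinases. However, batch and assay date are confounded, so begin by running retained aliquots of every batch side by side with one freshly thawed enzyme aliquot. If the differences persist, the substrate is responsible.

1. To test for an inhibitor, spin a slow batch through a rinsed 3 kDa filter and add the filtrate to a fast batch's reaction. Also mix the two batches at constant total substrate, since dyes can stick to filters. If the fast batch slows markedly, quench the labeling reaction where the chemistry allows and purify by size exclusion or ion exchange.

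2. The substrate concentration may be wrong. Ubiquitin absorbs very weakly at 280 nm, about 1,490 per molar per centimeter, so dye, residual ATP or assembly enzymes can dominate the reading. Measure it by Coomassie densitometry against an unlabeled chain standard, then repeat at matched concentrations.

3. The degree of labeling may vary, as the brightness hints. Compare fluorescence per unit protein, and follow one digest by both fluorescence and total protein stain, alongside a digest of unlabeled chains. Different rates mean that the label affects cleavage, so move it or standardize the labeling. If the offending label is FlAsH, which impairs USP54 and possibly other deubiquitinases, cleanup may not help, so try TAMRA maleimide on a single C-terminal cysteine of the proximal ubiquitin.

4. The chains may differ despite running at the same size. Intact mass will reveal oxidation, extra labels or cyclization, while a resistant fraction after prolonged digestion with a linkage-specific enzyme suggests wrong linkages or damage. Remake those batches.

If the batches agree side by side, plot the original rates against date. A steady decline suggests aging enzyme, while scatter points to oxidized DTT, temperature or enzyme dilution. Use single-use enzyme aliquots, fresh reductant and 0.1 mg/mL BSA in the diluent.

For the real comparisons, make one large, well-purified pool of substrate and include a reference condition in every run. Accept future batches only if they match that pool within about 20%.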